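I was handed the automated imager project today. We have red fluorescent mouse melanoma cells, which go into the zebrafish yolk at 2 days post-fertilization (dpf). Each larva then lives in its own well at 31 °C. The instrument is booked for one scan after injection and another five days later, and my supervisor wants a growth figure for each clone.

Two scans cannot tell me whether a clone never grew or grew and was then lost. B16 in yolk at this temperature can approach twice its initial burden by day 3, or about two and a half times for tumor-repopulating cells, before plunging at 5 to 6 dpf. Dexamethasone blocks that plunge, which hints at immunity without proving it.

I can't borrow that schedule, though. Experience varies among labs, and yolk grafts may enlarge, idle, or fade even when the cells do well elsewhere. I'll book daily scans and first run a plate split between yolk and perivitelline injections, with matching cells and temperature.

The software needs to multiply projected area by mean intensity and add up every deposit to give burden, B. I'll check that B scales with known cell numbers, then graph 100 × B(t)/B(0) against both larval age and days since injection.

If that plate shows a peak, I'll lock in its day and report B(peak)/B(0) for growth and B(final)/B(peak) for persistence. If it doesn't, B(final)/B(0) will do.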